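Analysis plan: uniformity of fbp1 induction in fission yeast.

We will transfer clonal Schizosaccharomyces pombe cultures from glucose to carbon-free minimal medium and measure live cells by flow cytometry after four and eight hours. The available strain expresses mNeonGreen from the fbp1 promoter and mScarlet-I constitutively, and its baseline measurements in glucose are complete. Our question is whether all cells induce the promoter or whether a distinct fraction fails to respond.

The primary outcome will be red fluorescence height divided by forward-scatter height, measured in a rebuilt strain whose fbp1 promoter drives mScarlet-I. We will revalidate induction in low glucose and exclude doublets and dividing cells.

Green/red will not define responders. In budding yeast, carbon withdrawal strongly acidifies a subset of cells, dimming mNeonGreen while largely sparing mScarlet-I. The ratio can fall roughly threefold at unchanged expression, creating false nonresponders that no control median can correct.

Whether fission yeast splits this way is uncertain, so constitutive controls for both proteins will undergo the same transfer. Split green with steady red will suggest acidification. We will accept the primary outcome only if control red correlates with scatter and remains unimodal after division.

The reporter strain will carry pHluorin2 and no mNeonGreen. At each time, we will fit two Gaussian components to its violet-excited/blue-excited emission ratio, with lower values indicating acidity. If distinct groups emerge, we will compare their red/scatter values. Interpretation will allow for growth differences and for expression variation unrelated to size.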